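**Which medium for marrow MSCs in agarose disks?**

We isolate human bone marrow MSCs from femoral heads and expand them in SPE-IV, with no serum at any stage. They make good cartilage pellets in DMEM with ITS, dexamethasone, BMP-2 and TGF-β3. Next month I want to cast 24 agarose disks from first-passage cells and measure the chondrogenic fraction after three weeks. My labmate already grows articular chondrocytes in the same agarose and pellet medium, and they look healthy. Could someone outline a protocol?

**Best answer**

Make one change to your pellet medium: include 5% SPE-IV from casting to harvest. Without it, marrow MSCs expanded serum-free can be dying in agarose by day 10. Your pellets and your labmate's chondrocytes cannot warn you, because both manage without the supplement. Loss of cell contact and anchorage may be responsible, but that is unproven.

1. Make up high-glucose DMEM with **5% SPE-IV**, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. The cells still differentiate in this mixture. Don't count on albumin-containing ITS+ as a substitute, since the protective ingredient is unknown.
2. Suspend the cells at 9 million/mL in 2% low-melting agarose. Cast 100 µL disks and culture them in 24-well plates, with a few extras in unsupplemented medium.
3. Feed daily for three days, then every two to four days until day 21.
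4. Near day 10, run live/dead staining on undigested disks from both media. The evidence comes from one laboratory at one dose, so this check matters.
5. On day 21, digest each disk in 500 µL of 100 U/mL agarase for one hour at 37°C.
6. Apply a fixable viability dye and stain surface integrin α10. Then fix, permeabilize, stain procollagen IIB and analyze the live cells by flow cytometry.

Report the IIB-positive fraction. Total type II collagen includes the nonchondrogenic IIA form, and α10 alone misses many converted cells. Expect to exclude about half the released cells as dead, possibly from the release itself, which is why you judge survival in undigested gels. If sections show no collagen II matrix, don't write off the run, because the protein may still be entirely inside the cells.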